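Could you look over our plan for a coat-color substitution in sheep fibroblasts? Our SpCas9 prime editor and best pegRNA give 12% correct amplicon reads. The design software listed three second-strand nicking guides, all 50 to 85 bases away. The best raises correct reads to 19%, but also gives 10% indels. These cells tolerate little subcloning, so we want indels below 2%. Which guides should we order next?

Order guides that overlap your substitution, including those with NAG PAMs. Your current guides recognize unedited DNA, so both strands can be nicked together, which promotes indels. A guide specific to the edited sequence (PE3b) mostly waits until the edit is written. Software that searches only NGG can miss these, although SpCas9's weak recognition of NAG can be enough.

Write out the edited allele and scan the strand opposite the pegRNA protospacer for 20 bases followed by NGG or NAG. Keep sites where the substitution changes the protospacer or creates the PAM, however close the two nicks are. Favor new PAMs and changes within about ten bases of the PAM, choosing NGG when selectivity is similar.

Sequence replicate transfections alongside untreated and pegRNA-only cells. Among guides that beat the pegRNA alone and stay below 2% indels, take the best ratio of correct editing to indels. Evidence for NAG nicking is thin, and one substitution may discriminate imperfectly, so your fibroblasts must settle it. If these fail, try other NGG guides 40–100 bases away, and omit the nick if nothing qualifies.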